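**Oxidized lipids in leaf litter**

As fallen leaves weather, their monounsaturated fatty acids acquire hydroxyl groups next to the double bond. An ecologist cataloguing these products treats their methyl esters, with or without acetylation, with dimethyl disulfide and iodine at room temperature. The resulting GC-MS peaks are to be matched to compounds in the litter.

Counting each derivative as a separate lipid would inflate the catalogue. One allylic acetate yields mainly two isomeric mono(methylthio) alkenes, with tris(methylthio) products still minor after four days. Search 12 mass units below the starting ester, then for fragments at 86 plus the mass of either group flanking the three-carbon allylic unit. These locate only the unit, so place the oxygen using a separately hydrogenated portion. Free allylic alcohols mainly give the normal bis(methylthio) adduct within a day. Analyze it before acid hydrolysis, which destroys it and leaves mostly thioethers.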